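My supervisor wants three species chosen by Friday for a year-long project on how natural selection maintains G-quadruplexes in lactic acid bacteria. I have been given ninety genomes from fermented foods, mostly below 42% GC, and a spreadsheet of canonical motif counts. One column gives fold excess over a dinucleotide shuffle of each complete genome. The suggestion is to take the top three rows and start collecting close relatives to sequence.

The shortlist is only as good as the expectation behind that column. In AT-rich genomes, G-rich tracts of a kilobase or so produce motifs without any selection for them. A complete shuffle dissolves those tracts, so the top rows might simply be our patchiest genomes. Even a huge excess could vanish.

I'll rebuild the ranking before we order strains. Each genome gets 1,000 randomizations in which I shuffle within adjacent 1-kb windows, keeping dinucleotides and window order, and count on both strands. I'll sort by log2((observed + 0.5)/(local mean + 0.5)), keeping raw counts in view, with p = (1 + randomizations at or above observed)/1,001. For the leaders, I'll also collapse repeated motif sequences and try 200-bp windows, though those can soak up real signal. If fewer than three pass at 1 kb, I'll say so.

Passing only makes a species a candidate. Once we have its relatives, we must align orthologous regions and see whether guanine runs in motifs are retained more often than the other guanine runs there.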